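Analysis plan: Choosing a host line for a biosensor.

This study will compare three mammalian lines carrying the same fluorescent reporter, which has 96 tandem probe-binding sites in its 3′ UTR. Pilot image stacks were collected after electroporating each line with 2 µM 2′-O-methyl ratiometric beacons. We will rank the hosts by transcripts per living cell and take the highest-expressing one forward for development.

The ranking depends chiefly on whether labeling changes expression. These probes can elevate their target's mRNA and protein at about 1.6 µM or more in one host while leaving another unaffected. A shared dose of 2 µM could therefore reorder the candidates. The evidence behind that threshold is narrow, so each line will be qualified individually.

1. We will electroporate with 0, 0.05, 0.1, 0.2, 0.4, 0.8, 1.6, 2 and 5 µM probe, fix at five hours, and perform single-molecule FISH against the coding region.

2. Spots will be located independently in each channel in three dimensions and then paired. We will report matched/FISH spots and matched/beacon spots. Only the former exposes missed transcripts, so it will define the detection plateau.

3. Two-color FISH on the same transcript will set the achievable agreement, which we expect to be around three quarters.

4. Sister cultures at every dose will undergo quantitative RT-PCR for mRNA and flow cytometry for protein, both at the imaging time and at 24 hours. Each value will be divided by that of the same line electroporated without probe and reported with its uncertainty. This is the decisive control, since beacons and FISH can agree closely on an RNA pool that labeling has enlarged.

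5. Each host will be assigned its lowest plateau dose that leaves both expression ratios at one, within a tolerance set beforehand. We anticipate about 0.4-0.8 µM. If no dose qualifies for a host, we will compare all three by FISH on unloaded cells.

6. Final counts will be acquired at a fixed time between 30 minutes and five hours after loading, since about half the transcripts may go undetected by the next day.

7. Any whole-cell intensities will have autofluorescence subtracted and be converted to signal = reporter − (reference × R), where R is the reporter-to-reference dye ratio of unbound probe under identical settings. These semiquantitative values will be checked against spot counts.

Hosts will be ranked on the new counts, allowing for their detection fractions. Pilot counts will be treated as potentially inflated unless 2 µM passes step 4.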